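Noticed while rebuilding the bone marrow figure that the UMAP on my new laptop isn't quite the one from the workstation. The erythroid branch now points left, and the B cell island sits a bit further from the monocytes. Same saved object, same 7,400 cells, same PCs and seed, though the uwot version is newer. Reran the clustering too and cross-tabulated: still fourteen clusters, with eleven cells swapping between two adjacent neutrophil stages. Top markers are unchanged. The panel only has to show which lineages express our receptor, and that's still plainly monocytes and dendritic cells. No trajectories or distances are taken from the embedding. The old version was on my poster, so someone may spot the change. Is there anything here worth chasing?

No, there's nothing to chase. A different uwot version or machine can change a UMAP even with the same seed, and neither the direction of a branch nor the gap between islands affects your claim. Eleven of 7,400 cells switching between adjacent neutrophil stages is what you'd expect at a boundary drawn through a continuum.

Use whichever layout you prefer. To match the poster, export the workstation coordinates and attach them by barcode. Save the final embedding and cluster labels with your package versions, and have the figure script load them so the panel stays fixed. If anyone asks, it's the same data drawn with a newer UMAP package.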